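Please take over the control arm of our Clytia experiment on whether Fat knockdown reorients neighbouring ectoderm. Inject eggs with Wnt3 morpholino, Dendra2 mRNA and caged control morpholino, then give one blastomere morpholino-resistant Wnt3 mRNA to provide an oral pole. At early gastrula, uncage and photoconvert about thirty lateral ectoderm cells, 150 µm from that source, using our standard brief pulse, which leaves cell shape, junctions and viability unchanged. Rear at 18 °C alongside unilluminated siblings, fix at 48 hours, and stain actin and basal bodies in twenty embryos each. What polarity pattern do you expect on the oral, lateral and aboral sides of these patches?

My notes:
I need to work out what sets polarity around these patches when Fat is untouched. The Wnt3 morpholino removes the normal oral cue, and the injected blastomere's descendants supply a new one. Ectoderm should align to that rescued axis, with each basal body displaced towards the oral edge of its cell. The question is whether anything in the control could imitate a local reorientation.

Illumination is the obvious candidate, since a wound or contracting patch could pull neighbours into a radial pattern. But this pulse leaves shape, junctions and viability unchanged, so I have no mechanical basis for predicting that. The released control morpholino has no intended target, and turning Dendra2 red should create no difference in polarity signalling across the boundary.

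Incomplete rescue could also give misaligned cells, especially on the aboral side, if 150 µm were beyond the source's influence. Yet Wnt3 need not reach every cell directly. Frizzled and Strabismus coordinate neighbours, allowing a local cue to orient distant tissue, and by 48 hours there has been ample time for that. The patch retains this machinery, so it should cast no shadow behind it. A poorly rescued embryo would show broad disorder unrelated to the patch, as would some unilluminated siblings.

The geometry could fool me more easily. Cells on the oral side will point away from the patch, cells on the aboral side towards it, and lateral cells along its edge. Taken separately, the first two could look like repulsion and attraction, but together they are just a uniform field passing through a marked region. Elongation may stretch or scatter the thirty cells without changing that relationship.

I therefore expect the same orally directed polarity on the oral, lateral and aboral sides, and within the patch itself, with no consistent reversal, convergence or swirl. Across twenty embryos per group, the angular scatter should resemble that at matching positions in the siblings. I would be very surprised by any reproducible disturbance centred on these patches.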